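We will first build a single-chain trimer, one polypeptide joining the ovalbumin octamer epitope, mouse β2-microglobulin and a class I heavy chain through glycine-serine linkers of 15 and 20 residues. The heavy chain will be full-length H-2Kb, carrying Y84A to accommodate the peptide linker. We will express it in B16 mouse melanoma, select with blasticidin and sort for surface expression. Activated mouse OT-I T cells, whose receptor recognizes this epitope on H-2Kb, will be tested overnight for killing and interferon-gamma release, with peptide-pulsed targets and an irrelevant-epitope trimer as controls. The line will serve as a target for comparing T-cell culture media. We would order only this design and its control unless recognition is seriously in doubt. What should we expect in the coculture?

OT-I cells normally see a free octamer seated in H-2Kb, as they will on the pulsed targets, while the trimer adds a linker running out from the peptide's C terminus. That end of the groove is normally closed, and Y84A opens a path for the linker. The receptor reads exposed peptide side chains and the flanking helices, which should be largely unchanged. Some terminal anchoring is lost, but a tethered peptide stays at high local concentration and can rebind, so we see little threat to presentation.

Coreceptor binding could matter if the construct changed the CD8 contact site. Here the full-length heavy chain retains its native alpha-3 domain, and the β2-microglobulin and T cells are both mouse. There is no species mismatch, and activated OT-I cells need very few complexes to trigger killing.

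Antigen density will probably differ between the targets. B16 expresses little class I until exposed to interferon-gamma, so pulsing loads relatively few molecules, whereas the sorted line makes its antigen continuously without needing peptide processing. The two responses may therefore differ in size, but the pulsed cells only need to show that the T cells work. Every medium will be compared against the same trimer line.

Selection and sorting might also yield cells that grow or die somewhat differently from parental B16. The irrelevant-epitope line goes through the same handling, however, so a large difference between the two trimer lines can reasonably be assigned to recognition. Nothing in that handling should make a polyclonal population broadly resistant to killing.

We expect clear overnight killing and strong interferon-gamma release against the ovalbumin trimer line, rising with the number of effectors and probably matching or exceeding the response to pulsed targets. The irrelevant trimer should stay near background. We are very confident of recognition, although less certain of its exact magnitude, and would order this design and its control and go ahead as planned.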